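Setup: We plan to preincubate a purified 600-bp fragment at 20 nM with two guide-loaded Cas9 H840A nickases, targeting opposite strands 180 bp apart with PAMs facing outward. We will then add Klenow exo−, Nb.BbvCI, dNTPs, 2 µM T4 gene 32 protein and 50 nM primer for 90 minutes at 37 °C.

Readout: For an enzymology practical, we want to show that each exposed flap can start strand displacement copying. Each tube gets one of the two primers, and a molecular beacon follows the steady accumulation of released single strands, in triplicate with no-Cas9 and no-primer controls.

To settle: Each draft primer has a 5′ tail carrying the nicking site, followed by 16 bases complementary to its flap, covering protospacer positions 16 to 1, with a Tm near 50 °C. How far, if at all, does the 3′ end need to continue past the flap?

The H840A nickase cuts the displaced strand three bases from the PAM, so we expect a flap covering positions 1 to 17, counted from the PAM-distal end, with a free 3′ end at 17. Our primer anneals with its own 3′ end at position 1, facing into the duplex between the two sites. Any extra bases would have to invade that duplex before they could pair.

Would we need them for stability? A Tm near 50 °C should be adequate at 37 °C, and once the flap is extended across the primer's tail, the primer is held much more firmly. We should not need them to open the duplex either, because Klenow exo− displaces strands and gene 32 protein helps it. A longer primer might matter if it had to capture released strands efficiently for exponential amplification. With one primer per tube, though, we only need it to bind once per template, after which repeated nicking and extension give the steady accumulation we want.

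Bound Cas9 could slow the first extension, but that should mostly appear as a lag within our 90 minutes. The Cas9 at the far site could also stop the polymerase, but the next round of copying should still release a strand covering most of the interval.

The end that deserves attention is the flap's. It must be extended across the tail to make the Nb.BbvCI site double stranded, and Klenow exo− cannot remove a mismatched terminal base. Our primers pair only through position 16, so an untrimmed flap would place base 17 opposite the last base of the tail, where a mismatch could delay the start.

We are fairly confident that the 3′ end need not continue past the flap at all, so we will leave it at position 1. Before ordering, we will just make sure that the base immediately 5′ of each 16-base stretch pairs with position 17.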